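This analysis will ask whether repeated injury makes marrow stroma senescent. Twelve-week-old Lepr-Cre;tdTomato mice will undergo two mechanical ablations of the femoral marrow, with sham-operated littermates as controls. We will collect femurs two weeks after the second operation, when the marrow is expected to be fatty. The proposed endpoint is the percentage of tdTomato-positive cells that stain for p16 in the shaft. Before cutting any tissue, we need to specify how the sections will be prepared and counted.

We will score adipocytes and stroma separately, identifying each by co-staining. In this model, p16 signal can lie mainly in adipocytes, which retain tdTomato from their stromal precursors. The proposed pooled percentage could therefore rise with little change in stroma.

Cryosections of 7 µm from both groups will receive antibodies to p16, perilipin and LepR, each at 1:200. Among reporter cells, those positive for perilipin will count as adipocytes, and those negative for perilipin but positive for LepR will count as stroma. Osteoblasts also inherit the reporter and will be left out of the stromal count. For nuclei that are hard to assign, we will first try z-stacks.

For each mouse, we will calculate the p16-positive fraction of each cell type and test whether the excess over sham remains without adipocytes. The pooled percentage will be reported as total marker burden in the lineage.

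An increase that disappears will be called adipocyte-associated, and contributions from both types will be reported individually. We will claim stromal senescence only if the increase persists in stroma and an arrest or DNA damage marker agrees.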